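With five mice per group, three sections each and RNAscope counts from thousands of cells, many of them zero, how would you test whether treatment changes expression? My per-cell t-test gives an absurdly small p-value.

I'd reduce the data to one number per mouse and compare five against five with Welch's t-test. Your p-value is tiny because the per-cell test treats thousands of related cells as independent replicates, when treatment was assigned to just ten animals.

For each section, calculate mean dots per cell in the same anatomical region or cell type, keeping the zeros, then average the three sections for each mouse. Those averages will be much better behaved than the raw counts. If you expect a proportional change and all are above zero, log them before testing and convert the difference back to a fold change with a 95% confidence interval. Plot all ten mice, with section values faintly behind them.

If cell numbers vary greatly or you need to adjust for cell size, a negative binomial mixed model is a good alternative. In R's glmmTMB, use dots ~ treatment + (1 | mouse/section) with family = nbinom2, adding a log cell area offset if you want density. Lots of zeros don't automatically call for zero inflation, because a negative binomial with a low mean already predicts plenty. You can check that with simulated residuals in DHARMa. With only ten mice its p-values can be optimistic, so I'd lean on the simple analysis if they disagree.

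Treatment might also change how many cells express the gene. To look at that, calculate the percentage of positive cells per mouse, using a threshold set from your negative control, and compare it the same way. Decide which outcome is primary before running either test. Keep the detection settings consistent, and include staining batch in the model if you had several runs.

Expect a much larger p-value. Five per group gives about 80% power only for differences of around two standard deviations between mice, so a nonsignificant result may still leave room for a useful effect. If the interval is too wide, more mice will help far more than more cells.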